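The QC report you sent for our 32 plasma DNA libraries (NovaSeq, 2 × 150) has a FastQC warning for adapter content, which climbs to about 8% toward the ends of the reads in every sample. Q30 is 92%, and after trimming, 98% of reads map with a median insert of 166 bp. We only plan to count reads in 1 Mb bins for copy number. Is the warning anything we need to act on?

No, the warning is expected for plasma DNA, and your trimming has already dealt with it. Cell-free DNA peaks at about 166 bp, with a tail of shorter fragments, and any insert shorter than 150 bp is read through into the adapter. FastQC warns once adapter appears in more than 5% of reads, so good plasma libraries routinely trigger it at this read length.

The pattern is also the reassuring one. Adapter that climbs toward the read ends in every sample is ordinary read-through, whereas adapter dimers would appear from the first bases. With Q30 at 92%, 98% mapping and a 166 bp median insert, there is no reason to remake or resequence anything.

Go ahead with the trimmed alignments. Mark duplicates, keep reads with a mapping quality of at least 20, count in your 1 Mb bins, and correct for GC content and mappability as usual. Keep the short inserts, since tumor-derived DNA tends to be enriched among them, and process any normal reference samples with the same trimming and filters.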